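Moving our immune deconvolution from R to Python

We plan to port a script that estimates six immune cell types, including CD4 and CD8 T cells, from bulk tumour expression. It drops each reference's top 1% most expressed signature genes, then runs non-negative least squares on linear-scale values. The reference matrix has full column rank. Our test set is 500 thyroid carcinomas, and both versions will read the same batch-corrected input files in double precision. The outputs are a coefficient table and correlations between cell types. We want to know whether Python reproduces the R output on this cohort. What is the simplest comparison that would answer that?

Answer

What decides the comparison is whether two correct programs could give noticeably different answers. With a full-rank reference, non-negative least squares has a unique solution, and removing 1% of the genes is very unlikely to change that. CD4 and CD8 profiles are similar, which amplifies rounding error, but double precision gives you about sixteen digits. Even a condition number of 1,000, squared by an unfavourable calculation, leaves about ten. The standard solvers should therefore agree far more closely than any biological use requires.

The filter could differ if the two versions handle ties or round the cutoff differently. In a signature of 500 genes, that might mean dropping five rather than six. On a linear scale, such a highly expressed gene carries a lot of weight, so the mismatch should move coefficients by many orders of magnitude more than rounding does. You would see it in the output without a separate test.

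Batch correction may distort expression or leave negative values, but both programs receive the same numbers, so it has no bearing on their agreement. Sparse infiltration in some thyroid tumours will put coefficients at zero, which makes relative error per entry a poor measure. Scaling differences to the largest coefficient in the table avoids that, and 3,000 estimates give a porting mistake plenty of opportunities to show itself.

So run both scripts once on all 500 tumours, align the outputs by sample and cell type, and take the maximum absolute difference for each table. Accept the port if the coefficients differ by less than a millionth of the largest coefficient and the correlations by less than 0.000001, with any undefined entries in the same places. I would expect a faithful translation to pass comfortably, and I am confident that this is all you need for this cohort.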